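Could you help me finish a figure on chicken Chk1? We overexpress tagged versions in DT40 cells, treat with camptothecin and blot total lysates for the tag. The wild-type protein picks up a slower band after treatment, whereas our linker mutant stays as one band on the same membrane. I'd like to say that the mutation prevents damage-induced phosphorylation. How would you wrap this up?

Hold that claim, because weak phosphorylation of an overexpressed mutant can leave no visible shift even when wild type shifts. Immunoprecipitate the tag from about 10 mg of extract containing phosphatase inhibitors, then blot for phospho-S345 and the tag. Include mutant, wild type, S345A and vector, with and without drug. Any reproducible induced phospho-band is positive. Report "no detectable S345 phosphorylation" only if it is absent despite comparable recovery, a wild-type response and blank negative controls. This approach rests on limited yeast evidence, so use those controls to validate your antibody in chicken cells.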